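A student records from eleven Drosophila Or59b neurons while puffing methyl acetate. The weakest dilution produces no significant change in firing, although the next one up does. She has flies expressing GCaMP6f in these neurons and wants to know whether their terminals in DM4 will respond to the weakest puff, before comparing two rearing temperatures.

Poisson firing at rate r over time T has rate noise √(r/T). Summing N independent axons multiplies an evoked increase Δr by N, but noise by only √N. Hence d′ = Δr√(NT/r).

Assuming Δr = 1.5 Hz, r = 9 Hz and T = 1 second, one neuron gives 0.5 and thirty-six give 3. Imaging pools afresh in every fly, so it can detect what eleven recordings miss.

This ceiling is little tested, and optical or correlated noise lowers it, so check whole-glomerulus ΔF/F against solvent. Compare temperatures using spike dose-response curves too, since terminal calcium can change without firing changing.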